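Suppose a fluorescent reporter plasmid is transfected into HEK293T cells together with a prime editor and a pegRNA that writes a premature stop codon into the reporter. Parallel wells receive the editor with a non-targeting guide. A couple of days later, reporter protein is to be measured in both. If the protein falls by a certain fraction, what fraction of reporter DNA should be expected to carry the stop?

Reporter protein can fall without the intended edit. In this system, Cas9 H840A nickase lacking reverse transcriptase, given a targeting pegRNA, yields modestly less protein than the non-targeted editor, although mRNA stays similar.

Protein loss is 1 − (targeted signal ÷ non-targeted signal), so it includes anything that lowers output from expressed plasmids. Sequenced efficiency is reads with the intended edit and no indels ÷ all mapped reads, so it also counts plasmids that were never expressed or edited. The two would match if only the edit lowered protein and all copies contributed equally. Neither is assured, so expect that protein loss may exceed sequenced editing, with either difference a possible reason.

The controls follow from this. Vary protein and guide separately by running editor and nickase, each with targeting and non-targeting pegRNAs in one backbone. A drop between the nickase groups shows targeting background. An equal drop in both, relative to the non-targeted editor, comes from swapping plasmids. Since subtracting background leaves the counting difference untouched, take efficiency directly from more than 50,000 amplicon reads.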